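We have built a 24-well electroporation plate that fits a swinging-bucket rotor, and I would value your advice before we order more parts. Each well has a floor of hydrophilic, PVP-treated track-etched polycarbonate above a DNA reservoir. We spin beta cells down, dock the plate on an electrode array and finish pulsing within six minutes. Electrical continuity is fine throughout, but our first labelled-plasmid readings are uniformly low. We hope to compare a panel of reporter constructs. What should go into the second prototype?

Give the second prototype alumina-coated floors. Although your hardware is new, it still asks cells to seal over pores minutes after landing. The rotor cannot be relied on to achieve that on any material, and continuity only shows that current flows. With INS-1 cells, PVP-treated and untreated polycarbonate both transfer very little DNA, while alumina transfers much more, most likely through better early attachment.

**Build the plate.** Before mounting the film, add approximately 12 nm of alumina using atomic layer deposition at 90 °C. Openings narrow by double that thickness. Specify a nominal diameter of 200 nm and porosity near 0.6%. You can estimate coverage as porosity fraction × (cell diameter / pore diameter)², giving 15 pores for a 10 µm cell.

**Assign the wells.** Make alumina your reference, and fit some wells with the old film. Add fibronectin wells if you wish, but expect little: its success with long culture may not carry over, although short-delay evidence is scant. Match the waiting times across surfaces so that firing order cannot favour one. Reserve wells for no treatment and for pulses without DNA.

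**Run it.** Fill reservoirs with 0.2 mg/ml labelled plasmid in water, and sediment about 2,700 cells/mm² at 200g for a minute. For electrodes separated by 0.5 mm, start from 28 V, 200 µs and 40 Hz, given as two 40-second trains. A different gap will need retuning.

**Read it twice.** Quantify label straight away. Where it is low, check whether cells aggregate instead of spreading before you turn up the supply. Then transfer defined cell numbers to culture and score expression and absolute counts at 48 hours, because detached cells escape viability staining. If plasmid wells thin out, try a lower concentration, which may leave more cells negative.

Alumina nanostraws on an alumina floor are a later option for higher uptake. The supporting evidence covers only one cell line, so confirm yields in this plate before ordering in bulk.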